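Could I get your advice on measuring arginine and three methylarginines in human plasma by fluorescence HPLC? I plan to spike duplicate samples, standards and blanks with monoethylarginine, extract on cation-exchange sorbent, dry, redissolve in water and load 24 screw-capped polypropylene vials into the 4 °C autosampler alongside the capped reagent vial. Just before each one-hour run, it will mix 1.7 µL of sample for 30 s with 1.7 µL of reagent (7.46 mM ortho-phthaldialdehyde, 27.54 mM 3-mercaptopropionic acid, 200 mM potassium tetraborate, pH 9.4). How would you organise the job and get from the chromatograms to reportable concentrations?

The first place to lose arginine is the blood tube, where arginase from damaged red cells converts it to ornithine. Separate plasma promptly in the cold and flag haemolysed samples, because the internal standard cannot correct earlier losses. After spiking, monoethylarginine should closely track the analytes through binding, elution, drying and redissolving, so material left behind largely cancels in the area ratio, as does variation in the 1.7 µL draw.

I considered whether the last vials would read low after waiting 24 hours, but that is unlikely. Underivatized arginines are stable in cold water, and extraction removes the enzymes. The thiol oxidizes only slowly in a cold, capped vial and starts at 3.7 times the aldehyde concentration. The aldehyde is itself in roughly 75-fold excess over 100 µM arginine, so much of the reagent would have to disappear to matter. The fluorescent isoindoles are the unstable species, and you make those freshly, with identical timing, for every injection.

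I would run it as planned. One workable batch is a blank, six extracted calibrators, seven plasmas in duplicate and three quality controls placed early, midway and last. Cover roughly 10–250 µM arginine, 0.1–3 µM for each dimethylarginine and 0.02–0.5 µM monomethylarginine. During setup, confirm that the two dimethylarginines and homoarginine resolve, and that unspiked plasma is clear at the internal standard's position.

Identify peaks by retention time, divide each area by the monoethylarginine area, and fit a separate calibration for each analyte, weighted if the residuals warrant it. With equal starting volumes and spikes for standards and plasma, the curves give plasma concentrations directly, without a recovery correction. Accept batches with controls within about 15% of target, repeat discordant duplicates or samples with unusual internal standard areas, and report duplicate means in µmol/L, flagging anything below the quantification limit.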